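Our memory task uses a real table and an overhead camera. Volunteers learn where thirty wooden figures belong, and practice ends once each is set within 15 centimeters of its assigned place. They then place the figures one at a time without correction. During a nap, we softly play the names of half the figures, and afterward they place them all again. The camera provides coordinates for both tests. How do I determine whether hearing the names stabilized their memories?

Your most important measurement is how far each figure moved between the two tests. Someone allowed 15 centimeters of slack can learn a spot well away from the assigned one. A spoken name cannot correct that spot and presumably reactivates it.

Distance from the assigned place can obscure this. A figure that starts 12 centimeters off and shifts 5 centimeters at right angles to that offset ends 13 centimeters off. You would record just 1 centimeter of forgetting, and adjusting for baseline error would not recover the rest.

1. Remove probable guesses at the first test, such as errors exceeding the volunteer's mean by more than two standard deviations. Match the remaining named and unnamed figures on first-test error.

2. Express the assigned place (xs, ys), first placement (x1, y1) and second placement (x2, y2) in the same table coordinates. Calculate drift = sqrt((x2 − x1)² + (y2 − y1)²) and error = sqrt((x2 − xs)² + (y2 − ys)²). Declare drift primary and error secondary in advance.

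3. Before comparing conditions, pool them and see whether mean drift is smaller than mean error for most volunteers. If it is not, the initial offsets may mostly reflect imprecise responses, so rely on error.

4. Subtract each volunteer's mean drift for named figures from that for unnamed figures. Test these differences against zero, reading positive values as stabilization.

5. Examine wild guesses by fitting second placements with a mixture of a two-dimensional Gaussian around the first placement and a uniform density of 1/table area. Pool volunteers if trials are too few. Call a figure remembered when the Gaussian is its more probable source, and compare those rates between conditions. Repeat with the Gaussian around the assigned place.

Publish both scores, since a figure can return faithfully to the wrong spot. Persistent offsets are well documented, but drift's greater sensitivity is less certain, so compare the two effects directly before claiming it.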